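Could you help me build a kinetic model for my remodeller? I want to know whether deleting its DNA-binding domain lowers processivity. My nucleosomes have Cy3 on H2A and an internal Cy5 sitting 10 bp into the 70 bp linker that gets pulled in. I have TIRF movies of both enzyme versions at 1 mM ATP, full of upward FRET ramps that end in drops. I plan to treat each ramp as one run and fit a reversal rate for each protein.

Before fitting anything, find out on a native gel whether this exact Cy5 nucleosome slides normally. Your dye has to enter the core, where it may obstruct the DNA and make it slip back. Your reversal rate could then measure how often each protein fails at the label.

1. With each protein, remodel your construct beside unlabelled and exit-labelled versions, keeping linkers and conditions identical. Compare product positions and the fraction shifted, which is product intensity divided by total nucleosome intensity.

2. Establish which ramps need hydrolysis. Image nucleosomes alone, with protein, with protein plus a non-hydrolysable analogue, and with protein plus ATP. Binding can supply roughly half the rise and just as many resets, and your deletion could alter that contribution. Compare peak heights and reset frequencies within one H2A labelling class, discarding blinks and bleaches. Only the excess over the controls belongs in a motor model.

3. Classify the drops. A sudden return to baseline after a slow ramp, especially a repeated one, favours slippage over travel beyond Cy3.

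4. Decide what can be fitted. If Cy5 impairs sliding, report inward DNA movement with possibly abortive attempts, and derive neither processivity nor intrinsic reversal rates from it. If sliding is normal and drops require ATP, reversal and passage beyond the donor are reasonable candidates to model. Until you have the controls, state both the label and binding caveats.

5. Compare productive stepping by the two proteins using an exit-side dye. Retain the long entry linker, because a very short one may leave only binding-sized signals.

The evidence for obstruction rests on one enzyme and one label position, a steric cause is unproven, and findings differ between labs. Check your system by changing the dye or its attachment and seeing whether gel sliding and resets change together. Merely moving Cy5 outward will not decide it, since obstruction and continued travel both predict a similar peak reached later.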